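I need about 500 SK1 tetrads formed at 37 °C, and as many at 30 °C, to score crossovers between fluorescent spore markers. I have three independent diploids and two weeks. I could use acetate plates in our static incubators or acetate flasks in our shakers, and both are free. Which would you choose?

One of your conditions lies near the edge of what the organism can manage. Methods that seem interchangeable in the comfortable range can diverge sharply there, so convenience is a poor guide. For you that edge is 37 °C, where the wrong choice could leave you short of tetrads and convinced that heat prevents meiosis.

Choose plates. Most SK1 cells sporulate on them at that temperature, whereas only a few percent do in liquid. That is an empirical difference with no established explanation.

Grow each diploid overnight in 5 mL YPD at 30 °C, pellet gently, and resuspend in 450 µL water. Spread 150 µL per plate and leave for ten days. Count four-spored asci separately when estimating how many cells to screen. Put the 30 °C controls on plates too, so that a change in crossovers can't be due to a change of method.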